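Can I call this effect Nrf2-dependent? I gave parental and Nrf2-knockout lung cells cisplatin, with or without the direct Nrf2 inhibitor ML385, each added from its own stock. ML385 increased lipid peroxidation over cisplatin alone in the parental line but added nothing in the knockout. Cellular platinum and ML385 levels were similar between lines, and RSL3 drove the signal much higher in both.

Best answer: Neither of your compounds needs reducing to become active. A flat knockout response can mislead with Pt(IV) prodrugs, because deleting Nrf2 may slow payload release as well as remove the target. Findings on that vary, so measure release in each line if you ever switch to one.

Here there is no such step, exposure is comparable, and RSL3 shows room for a larger signal. Go ahead with the usual test of the genotype-by-inhibitor interaction across biological replicates. If it holds, report that your data support an Nrf2-dependent effect of ML385.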